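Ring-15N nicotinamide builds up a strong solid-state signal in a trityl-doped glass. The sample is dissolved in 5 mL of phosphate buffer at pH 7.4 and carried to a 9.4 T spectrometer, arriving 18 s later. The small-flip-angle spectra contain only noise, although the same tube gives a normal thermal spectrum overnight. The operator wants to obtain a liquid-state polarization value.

**Likely cause.** Near neutral pH, the ring nitrogen relaxes within a few seconds at low field, leaving roughly a thousandth of the polarization on arrival. Its pKa of 3.35 is misleading, because the lifetime keeps lengthening up to about pH 13.

**Remedy.**

1. Dissolve in ordinary water containing 40 mM Tris, 0.2 g/L EDTA and about 0.15 M NaOH, adjusted to pH 13. Keep base out of the stock, where it would hydrolyze nicotinamide.
2. Verify that the dissolved sample reaches pH 12–13, and carry it that way. No protective additive is needed.
3. Acquire without neutralizing, and look near 300 ppm.
4. Include nicotinate, which forms about 1.8 ppm upfield during long acquisitions, in the thermal reference integral.

**Changes to skip.** A transfer magnet, radical filtration or D2O will not restore the neutral sample. In base, the magnet is unnecessary, and D2O can reduce both T1 and polarization.

**Confirmation.** This advice rests on one polarizer, and experience elsewhere is mixed. Compare neutral and alkaline dissolutions at the same delay on your instrument.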